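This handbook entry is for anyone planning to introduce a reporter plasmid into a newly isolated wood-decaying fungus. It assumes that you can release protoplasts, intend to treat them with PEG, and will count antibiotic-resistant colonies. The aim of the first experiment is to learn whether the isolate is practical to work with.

Empty plates could make you discard a transformable fungus. *Ilyonectria robusta* barely transforms in 200 g/L sorbitol or sucrose, but does in mannitol. Is osmotic strength responsible? Probably not for sorbitol, whose molarity matches mannitol's.

1. Divide one batch among all three sugars at equal molarity, because your isolate's preference may differ.
2. Make 40% PEG4000 in each buffer to keep treatments consistent.
3. Include no-DNA controls to reveal background.
4. Plate each on mannitol and sucrose media to separate recovery effects.
5. Since regeneration can mislead, keep whichever combination gives the most transformants.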